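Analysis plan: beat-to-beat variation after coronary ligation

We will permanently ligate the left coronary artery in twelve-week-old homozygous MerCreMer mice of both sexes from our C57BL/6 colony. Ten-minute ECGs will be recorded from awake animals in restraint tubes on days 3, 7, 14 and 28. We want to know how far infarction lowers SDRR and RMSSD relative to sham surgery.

Strain will be settled before full enrollment. In restrained MerCreMer mice, variability barely changes after infarction on C57BL/6, whereas C57BL/6 × 129/Sv hybrids fall roughly 60–80% below unoperated controls. Because results differ between labs, we will first compare both indices between our own infarcted and sham C57BL/6 mice on day 7. A clear fall will keep the study in that strain. If none appears despite confirmed infarcts and adequate numbers, we will pilot infarcted and sham F1 hybrids, budgeting to lose about half of those infarcted. We will adopt hybrids if their variability clearly falls and survival is acceptable.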